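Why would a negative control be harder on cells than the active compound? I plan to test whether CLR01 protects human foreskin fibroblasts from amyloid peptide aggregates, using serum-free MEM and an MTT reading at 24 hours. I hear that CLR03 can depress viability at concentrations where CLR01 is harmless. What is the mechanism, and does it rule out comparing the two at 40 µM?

The cause is unknown. CLR03 itself might be responsible, or an impurity might be, and the lower reading could mean either fewer cells or less metabolism in each cell. The effect itself is clear in your cells and medium, though. Above roughly 17 µM, CLR03 reduces the MTT signal within a day, whereas 50 µM CLR01 is tolerated.

Whichever explanation holds, your 40 µM comparison would mislead. MTT is your measure of protection, so a control that depresses it could make CLR01 look protective simply because the comparison wells were doing badly.

Compare vehicle, CLR01 and CLR03 at 5 and 15 µM, each with and without aggregates. The aggregate-free wells are your parallel viability test, and you should count nuclei as well as reading MTT. Check that CLR03 tracks vehicle in both sets, then judge specificity from those doses.

You can keep 40 µM CLR01, but 15 µM CLR03 cannot serve as its partner. Compare it with vehicle, and state that vehicle was its sole control.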